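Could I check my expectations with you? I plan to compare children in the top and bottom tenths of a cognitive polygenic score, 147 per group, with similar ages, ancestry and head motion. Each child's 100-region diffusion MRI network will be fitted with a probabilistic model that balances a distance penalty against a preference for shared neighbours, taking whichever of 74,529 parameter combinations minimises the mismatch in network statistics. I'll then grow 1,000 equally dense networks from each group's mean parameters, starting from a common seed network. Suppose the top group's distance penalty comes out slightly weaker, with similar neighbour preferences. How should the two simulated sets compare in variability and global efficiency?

I'd expect the top group's simulated networks to be slightly more varied in their wiring and slightly higher in global efficiency, with plenty of overlap between the sets.

Think about what happens each time the model adds an edge. A strong distance penalty concentrates the probability on a small pool of nearby pairs, so repeated runs keep choosing much the same connections. Weakening it spreads the probability over more candidates. Runs then diverge more, and the shared-neighbour term builds on those early differences. You should see this most directly as lower edge overlap between pairs of networks, though the spread of any single summary statistic needn't increase.

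The weaker penalty also admits a few more long connections. These act as shortcuts between distant neighbourhoods, reducing the number of steps between regions and raising efficiency, at the cost of greater wiring length and probably a little clustering.

Could anything else be producing the difference? Density and the seed network are identical, and the neighbour preferences are similar, so the distance penalty is the main thing left. A thousand runs per set should estimate the averages well, although the size of the shift will depend on how far apart the penalties are. I'd report the differences in mean efficiency and pairwise dissimilarity as what the model predicts from each group's mean parameters, with the evidence for a group difference coming from the 294 children's individual fits.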